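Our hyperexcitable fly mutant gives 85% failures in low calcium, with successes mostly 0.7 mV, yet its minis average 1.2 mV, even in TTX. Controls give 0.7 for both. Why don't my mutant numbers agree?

Your mutant's quantum is probably a normal 0.7 mV, with multiquantal spontaneous events inflating the mini average. At 85% failures, about 92% of successes should be single quanta. TTX, calcium-free saline and BAPTA-AM can remove giant events yet leave minis enlarged, so none reliably gives you single vesicles.

1. Plot the mini amplitudes. A peak at 0.7 mV with a shoulder near 1.4 supports this, though indirectly. Then lower calcium further. Failures should rise while the first evoked peak stays put.
2. Large events may also come from terminals you aren't stimulating, since Is quanta are larger than Ib. Compare them with focal recordings.
3. If small events are absent, check whether noisier mutant recordings raised your detection threshold.

Use the first evoked peak as quantal size, since your mini mean would underestimate quantal content by about 40%. At working calcium, divide the mean EJP, corrected for nonlinear summation, by 0.7 mV. In low calcium, use ln(trials/failures), which gives about 0.16.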